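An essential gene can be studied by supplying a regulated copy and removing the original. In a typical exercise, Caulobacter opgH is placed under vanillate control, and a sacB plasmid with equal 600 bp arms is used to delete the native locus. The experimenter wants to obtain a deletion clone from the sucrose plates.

Colonies on these plates arise when a second crossover either restores or deletes the gene. Equal arms predict half of each, but only survivors are counted. In PYE, opgH deletions may be almost absent despite induction, so picking more colonies seldom helps. Instead, perform every step, from transformation recovery through patching, in M2G minimal medium with 0.5 mM vanillate. Low osmolarity is the likely, though unproven, problem with PYE. The completed strain grows normally in PYE with inducer, but must return to M2G to receive further constructs.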